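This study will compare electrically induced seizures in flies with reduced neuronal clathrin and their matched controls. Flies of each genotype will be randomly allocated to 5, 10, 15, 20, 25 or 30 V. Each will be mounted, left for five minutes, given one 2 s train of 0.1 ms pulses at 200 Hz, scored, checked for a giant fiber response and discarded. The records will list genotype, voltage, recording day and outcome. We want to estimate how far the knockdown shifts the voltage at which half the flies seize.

The usual analysis treats a fly that does not seize as having a threshold above the voltage delivered, which can mislead when that fly has first received a series of weaker trains. Limited evidence suggests that such trains suppress later seizures, despite five-minute rests and unequally among genotypes. That design calls for separate flies started above the typical threshold and a comparison of seizing fractions between schedules.

Here, each fly receives only one train, after the same time mounted. No earlier train could have protected it, so we will use the ordinary dose-response analysis without an additional arm.

1. We will exclude failed preparations, identified by a giant fiber response that remains absent after time for recovery. Exclusions will be made blind to genotype and reported for every group.
2. We will tabulate the fraction seizing for each genotype and voltage, with binomial 95% intervals. A seizure places that fly's threshold at or below its assigned voltage, and no seizure places it above.
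3. We will fit a logistic regression, logit(p) = a + bV + cG, where p is seizure probability, V is voltage, and G is 1 for knockdown and 0 for control.
4. We will plot the fitted curves against the observed fractions and check for effects of recording day and for unequal slopes. If the slopes differ, we will fit a curve for each genotype.
5. Under the common-slope model, the voltage at which half seize is −a/b for controls and −(a + c)/b for the knockdown. We will report the shift, −c/b, with a 95% interval obtained by resampling flies within groups.
6. If a genotype's curve does not reach one half by 30 V, we will report its midpoint as beyond the tested range and will not extrapolate.

A positive shift whose interval excludes zero will be read as lower baseline susceptibility in the knockdown under these stimulus settings.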